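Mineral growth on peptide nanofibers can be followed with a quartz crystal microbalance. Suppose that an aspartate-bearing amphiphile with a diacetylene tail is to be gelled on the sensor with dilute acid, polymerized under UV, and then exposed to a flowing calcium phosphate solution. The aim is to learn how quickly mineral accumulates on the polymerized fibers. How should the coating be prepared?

A diacetylene amphiphile's response to UV can depend strongly on pH. One glutamate-bearing version polymerizes well at pH 7, distinctly less at pH 5 and hardly at all at pH 9. An aspartate version may differ, so test it before acidifying. Give 5 mM solutions at those three pH values 15 minutes of identical UV, and compare their gains in absorbance integrated over 400–700 nm. If any is cloudy, dilute them all equally and repeat. Irradiate the coating at pH 7 unless another condition gives a clear gain at least as large.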